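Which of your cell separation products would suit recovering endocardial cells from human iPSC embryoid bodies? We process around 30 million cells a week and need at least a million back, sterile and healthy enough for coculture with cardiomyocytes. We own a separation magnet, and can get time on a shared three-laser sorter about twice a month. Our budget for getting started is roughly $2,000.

I'd use positive selection with anti-human CD31 magnetic beads. I don't sell products myself, but the choice mostly depends on your magnet: Miltenyi CD31 MicroBeads with LS columns for a compatible MACS separator, or a STEMCELL EasySep PE selection kit with a CD31-PE antibody for an EasySep magnet. Either takes about an hour in the hood and should fit within $2,000, including dissociation reagents, though do get a quote. Your sorter access is too infrequent for weekly preps.

Check your starting CD31 percentage first. At 10% positive and 50 to 70% recovery, 30 million cells gives 1.5 to 2 million. Below about 7%, you may need more input.

Dissociate gently, using TrypLE for 5 to 10 minutes on young embryoid bodies, preceded by 30 to 60 minutes in 1 mg/ml collagenase II for older ones. Add DNase I and strain at 40 µm, since clumps cost both yield and purity. Label in sterile, azide-free buffer, and repeat the separation if purity is below about 90%. Plate on fibronectin at around 50,000 cells/cm² with 10 µM Y-27632 overnight, and allow two days before coculture. Keep the negative fraction until you've counted your yield.

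CD31 also captures vascular endothelium, so endocardial identity depends on your differentiation. Check NFATC1, NPR3, NKX2-5 and GATA4 in the first few preps, along with CLDN5 for vascular cells.

CD144 beads are better if CD31-positive blood cells contaminate your cultures, while CD34 suits earlier progenitors. Save the sorter for purity checks or experiments needing a defined subset, such as CD31-positive cells carrying an NKX2-5 reporter, using a 100 µm nozzle. If vascular cells are plentiful and would confound your coculture, sorting CD144+ LEPR+ CLDN5− cells can enrich endocardium without a reporter. Both added antibodies must bind extracellular epitopes. This gate isn't established across lines or protocols, so pilot it, checking yield and the same genes.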